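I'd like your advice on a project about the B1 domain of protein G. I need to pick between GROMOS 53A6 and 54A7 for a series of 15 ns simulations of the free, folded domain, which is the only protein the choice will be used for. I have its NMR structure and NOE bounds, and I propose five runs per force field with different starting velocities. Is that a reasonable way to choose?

The usual first move is to run replicates of the protein at hand, and here it is the right one. It falls short when the winner is to be recommended for other proteins. In short GROMOS simulations, proteins differ more than force fields do, and replicates of one cannot capture that spread. Your choice applies only to the B1 domain, so the scatter among its runs is the uncertainty you need.

Keep the conditions and analysis windows the same for all ten runs. Compare RMSD, hydrogen bonds, surface area, secondary structure and NOE violations, setting each difference beside the replicate scatter. As in any NOE analysis, average distances as ⟨r^−3⟩^(−1/3), both by run and over each force field's combined frames, and look at the largest violations on the structure.

Take the force field that does consistently better. If the measures conflict or the gaps are within the scatter, say so and choose by the properties your project depends on. Go ahead with your five runs each, without adding other proteins.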